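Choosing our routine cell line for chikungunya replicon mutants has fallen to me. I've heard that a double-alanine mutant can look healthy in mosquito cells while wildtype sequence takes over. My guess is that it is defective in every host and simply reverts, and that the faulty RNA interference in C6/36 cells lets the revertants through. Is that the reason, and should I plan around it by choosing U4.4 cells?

Switching won't protect me, because wildtype appears in mosquito lines whether or not RNA interference works. A shared defect masked by wildtype is the likeliest account, though the mutant might still replicate substantially there. Reversion is probably the source, but I can't exclude a trace of wildtype in the input.

Either way, luciferase won't identify the genome. I'll choose a line where wildtype amplifies well, and whenever a mutant works in only some cells, I'll sequence RT-PCR products across its mutation from their 48 to 72 hour RNA. Runs with wildtype peaks will stay out of our fitness tables.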